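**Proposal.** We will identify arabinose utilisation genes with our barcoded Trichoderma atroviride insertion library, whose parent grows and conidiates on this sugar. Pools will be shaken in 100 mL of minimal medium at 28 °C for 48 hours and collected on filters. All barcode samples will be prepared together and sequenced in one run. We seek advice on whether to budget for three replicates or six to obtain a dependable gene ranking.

**Review.** Sequencing batch effects need no allowance, since everything is processed together.

The number of replicates depends more on what is being counted. Abundance measures fitness well when it averages over many separate, well-mixed individuals. When growth stays joined together, a few early accidents can decide the total. Your filters will collect hyphae that have extended and fused without remixing, so the counts will probably reflect which germlings happened to thrive. Whatever the mechanism, expect gene scores from liquid to correlate at only about 0.1 in this species. Much of the ranking would be noise, and nobody has established that six flasks would rescue it.

I recommend budgeting for a spore-to-spore plate assay, where about 0.6 is a reasonable planning figure, although the evidence is narrow. Divide fresh conidia among a starting reference, minimal agar with 1% arabinose, and matched agar with 1% glucose. After about 84 hours at 28 °C, mix each replicate's new conidia and extract their DNA. Accept only defects seen against both the reference and glucose, so that generally poor sporulators are excluded. Fund a triplicate plate pilot first, and let its correlations and recovery of known pathway mutants guide the final number.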